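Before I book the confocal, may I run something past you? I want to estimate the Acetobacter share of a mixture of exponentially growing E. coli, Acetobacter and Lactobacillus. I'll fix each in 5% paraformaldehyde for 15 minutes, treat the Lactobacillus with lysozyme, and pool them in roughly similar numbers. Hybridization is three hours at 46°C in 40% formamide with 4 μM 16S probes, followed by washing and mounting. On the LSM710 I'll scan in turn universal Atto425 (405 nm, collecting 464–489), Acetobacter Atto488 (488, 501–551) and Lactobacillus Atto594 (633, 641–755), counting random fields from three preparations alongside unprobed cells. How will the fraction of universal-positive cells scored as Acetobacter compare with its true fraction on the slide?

If your count came out wrong despite clean unprobed cells, the cause would be something that only happens with probe present, so I would look first at dye crosstalk. Every cell carries Atto425, whose emission tail reaches the 501–551 nm window, and simultaneous excitation could make them all look somewhat green. But you scan in turn, and Atto425 absorbs very little at 488 nm. Atto594 emits essentially nothing in that window. Leakage would have to approach the brightness of a real Atto488 cell to change your calls, and it should fall far short.

Unprobed cells also cannot reveal the Acetobacter probe binding to other bacteria. Your 4 µM is generous, and if a tenth of the other cells were miscalled, a true 33% would read as 40%. However, 40% formamide at 46°C followed by washing is ordinarily good stringency for separating such distant groups, and growing cells have enough ribosomes for specific signal to stand well above faint sticking. A probed spot of each fixed culture before pooling is an easy way to set your threshold.

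The remaining route is losing cells from the denominator. If half the Lactobacillus failed to admit the universal probe, 33% would again become 40%. Your lysozyme step addresses that, and treating them separately spares the two Gram-negative species. The 633 nm line excites Atto594 inefficiently, but a Lactobacillus that is dim in red still counts as universal-positive and Acetobacter-negative, so your fraction is unaffected.

I would expect the scored fraction to match the true fraction on the slide closely, within counting error, at around a third if the three are deposited in similar numbers. Go ahead and book the confocal.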